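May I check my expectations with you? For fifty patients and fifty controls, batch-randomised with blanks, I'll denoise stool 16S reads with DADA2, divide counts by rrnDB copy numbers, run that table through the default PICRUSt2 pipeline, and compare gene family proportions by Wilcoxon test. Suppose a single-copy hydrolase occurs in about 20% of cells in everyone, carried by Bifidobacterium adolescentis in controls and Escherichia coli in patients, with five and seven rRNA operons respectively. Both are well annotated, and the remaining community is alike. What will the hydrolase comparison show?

Let's start with the truth we hope to recover, which is 0.2 hydrolase copies per cell in both groups. If we instead found a convincing difference, with clean blanks and balanced batches, where could it have come from? It would have to be something that treats the two carriers differently, which points to copy number.

We might suspect that PICRUSt2 misestimates their operon counts. But these are well-sequenced species, and an error of one operon would shift a carrier's weight by only about 15–20%. Errors in the remaining community would be shared by both groups.

Now let's follow the table itself. We divide by rrnDB copy numbers, turning reads into approximate cell abundances. Default PICRUSt2 then divides by its own predicted copy numbers, so we have corrected twice, and no blank can reveal that. The carrier's weight becomes 0.2/5 in controls and 0.2/7 in patients. If the other cells have roughly four operons, their weight is 0.8/4, and the apparent carrier shares are about 16.7% and 12.5%. That is a deficit of roughly a quarter, and it arises even with perfect copy number estimates.

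We also need to watch the denominator. E. coli has over twice as many genes as B. adolescentis, so it dilutes the hydrolase's proportion of all predicted genes. That could lower the patient value by roughly another 15% or more, even with correct cell abundances.

So we should expect the hydrolase to look depleted in patients, by roughly a quarter from double correction and more as a share of all genes, probably with a significant Wilcoxon test despite identical carriage. We should give PICRUSt2 the raw DADA2 counts and let it correct once. To compare carriage, we then divide hydrolase abundance by total corrected organism abundance or by universal single-copy genes, which should return about 0.2 in both groups.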